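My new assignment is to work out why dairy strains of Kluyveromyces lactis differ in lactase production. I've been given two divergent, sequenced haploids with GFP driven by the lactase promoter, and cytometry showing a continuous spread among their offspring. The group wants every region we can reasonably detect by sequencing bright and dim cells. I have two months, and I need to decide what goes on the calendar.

Crossing gets first claim on my time. After one meiosis, an allele that raises expression will usually still be attached to any nearby allele that lowers it, and I could miss both. More sorts would chiefly enlarge visible peaks, while more meioses should give additional, narrower ones.

I'll sporulate the hybrid, then randomly mass-mate and sporulate twice more, with large populations and no selection. Next I'll gather over a million haploids of one mating type and keep about 100,000 per 5% tail of size-adjusted GFP. Two repeat sorts per tail are optional.

I'll sequence the tails and controls bracketing a GFP-blind sort. Observed and expected allele counts by pool give G = 2Σ O ln(O/E), which I'll sign by frequency difference and tricube-smooth, initially over 40 kb. The ratio of control to experimental peaks will guide my cutoff, and I'll compare replicate overlap with shuffled positions.

Findings elsewhere are inconsistent, and this is a different species, so I'll also map a single-meiosis batch as a check.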